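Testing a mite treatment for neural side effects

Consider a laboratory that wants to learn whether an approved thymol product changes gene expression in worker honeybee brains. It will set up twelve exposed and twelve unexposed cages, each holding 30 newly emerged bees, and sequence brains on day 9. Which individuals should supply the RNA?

Age alone is an inadequate guide. Within eight days, even dark-reared caged workers form nurse-like and forager-like groups, which differ in about ten times more brain genes than microbiota treatments do. Unequal proportions could mask or mimic thymol's effects.

Sample randomly across all cages, freeze brains at −80°C, and cluster each carcass's cuticular hydrocarbon profile with those of hive nurses and pollen foragers. If both states appear, try balancing them between treatments when choosing brains. Because the gain is unconfirmed and any thymol effect on state would be removed, begin with a small batch.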